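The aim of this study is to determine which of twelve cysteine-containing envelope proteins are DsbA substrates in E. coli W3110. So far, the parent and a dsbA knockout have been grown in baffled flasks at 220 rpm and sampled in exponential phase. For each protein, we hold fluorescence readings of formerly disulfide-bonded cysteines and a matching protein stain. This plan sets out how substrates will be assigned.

No protein will be excluded on flask data alone, because aeration lets some substrates gain disulfides without DsbA, even when both strains are shaken alike. We will therefore grow both from dilute inocula in brim-full, tightly capped tubes, concurrently with flasks, and acid-quench upon opening. Fluorescence per unit protein will be compared between strains separately for each condition. A reproducible parent-to-knockout ratio of at least 1.5 will define a candidate for that condition. Because supporting evidence is sparse, we will check that oxygen restriction deepens OmpA's signal loss in the knockout.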